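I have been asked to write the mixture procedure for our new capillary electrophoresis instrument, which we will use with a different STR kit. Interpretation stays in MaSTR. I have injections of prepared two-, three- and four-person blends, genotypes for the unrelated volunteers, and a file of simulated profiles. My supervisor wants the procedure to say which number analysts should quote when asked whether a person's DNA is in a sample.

Changing instruments leaves MaSTR's arithmetic intact, so I will confirm the definitions and specify the Overall likelihood ratio, despite its "sub-sub-source" label. It multiplies across loci with the person fixed in each contributor position, then averages those products, which addresses presence anywhere in the blend. The Simple ("sub-source") ratio loses track of position. With a surplus contributor, I expect it to put non-donors above 1 while Overall stays below or near 1. Evidence across kits is lacking, so I will deliberately overcount our blends and compare both outputs for the simulated profiles.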